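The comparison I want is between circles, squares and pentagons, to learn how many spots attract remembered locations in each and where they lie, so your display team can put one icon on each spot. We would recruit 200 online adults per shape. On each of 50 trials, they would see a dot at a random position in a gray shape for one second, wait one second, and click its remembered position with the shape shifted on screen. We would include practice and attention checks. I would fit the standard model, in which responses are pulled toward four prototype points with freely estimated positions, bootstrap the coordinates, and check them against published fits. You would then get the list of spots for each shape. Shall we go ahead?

Two hundred people doing 50 trials gives 10,000 responses per shape, which should be ample for mapping where memory drifts. Online screens and pointing devices will vary, but that variation should spread evenly across shapes and mostly add noise. Shifting the shape also stops people from simply holding the cursor or their gaze on the dot's screen position. Neither sampling nor presentation worries me much.

The model is harder to accept, since the question is how many spots there are and it fixes the answer at four. Freely estimated positions let those points move, but never let a fifth appear. Four is plausible for a circle that people mentally divide into quadrants, and perhaps for a square. A pentagon, though, has five corners and five edges. If each corner attracts responses, four points must omit one or compromise between neighbors, putting an icon where nothing attracts memory. Even a square could have eight spots if edge midpoints matter too. The model could therefore suit one shape and misdescribe another, while reporting the same count for both.

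Would the checks expose that? Bootstrapping measures how stable the coordinates are under the assumed model, and with this much data a wrong compromise can be very stable. Agreement with published four-point fits would share the same assumption. Neither tests the count.

The responses themselves can test it, however. Because the dots cover each shape at random, averaging the displacement from dot to click in small neighborhoods gives a map of arrows, and attracting spots appear where those arrows converge.

I would go ahead with the data collection but replace the fixed four-point analysis. I am certain it cannot discover the count, and think misplaced icons are a serious risk, especially for the pentagon. Let the number of prototypes vary for each shape, choosing it by prediction on held-out participants, and confirm the chosen points against the displacement map. That is the list our display team should receive.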